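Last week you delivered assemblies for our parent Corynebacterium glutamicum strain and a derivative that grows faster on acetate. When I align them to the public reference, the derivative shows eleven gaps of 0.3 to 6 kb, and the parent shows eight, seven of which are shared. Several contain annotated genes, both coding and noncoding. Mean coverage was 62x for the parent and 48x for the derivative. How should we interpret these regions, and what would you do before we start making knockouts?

Treat them as unresolved for now, because a gap in an assembly alignment doesn't establish a deletion. Most are probably repeats that the assembler couldn't place. C. glutamicum has about six rRNA operons of 5 to 6 kb and numerous insertion sequences of around 1.5 kb, which would fit the sizes and both kinds of gene. The smallest gaps could be tandem tRNA arrays, which can drop out whole when the reads don't span them. Check first whether the annotations are mainly rRNAs, tRNAs and transposases.

The seven shared gaps are either such artefacts or differences between your lineage and the reference, and neither explains the faster growth. The parent-only gap is almost certainly an artefact, since the derivative is unlikely to have regained DNA. The four derivative-only gaps deserve a look, but assemblies often break in slightly different places. Both mean depths are adequate, though local dips could cause extra breaks at 48x.

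The quickest test is to map both read sets to the reference, keep multiply mapped reads, and view all twelve regions in IGV. Normal depth with uniquely mapped reads means the region is present. A real deletion shows no coverage in the derivative, good coverage in the parent, and reads joining the two flanks. Thin coverage without that junction suggests dropout. Ambiguously mapped reads indicate a repeat, and depth alone won't tell you whether that particular copy remains. For anything convincing or unresolved, PCR from unique flanking sequence in both strains and Sanger sequence the junction. Long reads are the fallback if several stay unclear.

I'd also run breseq on both read sets and subtract the parent's mutations, because the cause could easily be a point mutation, insertion or amplification. Look particularly at ramA, ramB, glxR, the pta-ack operon, aceA and aceB, including their promoters.

Once you have confirmed differences, recreate the exact allele in the parent, for example with pK19mobsacB, and revert it in the derivative. Compare acetate growth using at least three independent cultures. A knockout could mislead you if the original mutation increases or alters activity.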